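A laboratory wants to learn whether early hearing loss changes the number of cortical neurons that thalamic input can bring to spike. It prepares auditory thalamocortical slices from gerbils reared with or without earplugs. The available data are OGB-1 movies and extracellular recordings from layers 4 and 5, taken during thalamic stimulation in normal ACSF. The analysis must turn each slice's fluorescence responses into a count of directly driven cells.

Start with what makes a cell brighten. At current I, let D(I) cells spike directly and N(I) additional cells spike through cortical connections. Calcium imaging blurs their timing, so the count is approximately D(I) + N(I). During an UP state, a recurrent network burst, N dominates.

Lowering I isolates D only if direct spiking begins well before UP states. Yet UP states often begin first, probably because a few excitable deep cells can start them. A current that removes N then removes most of D. Support for this ordering is limited and comes from mice, so run an intensity series with patch recordings in both gerbil groups. Reliable, pulse-locked spikes well below burst threshold may justify keeping normal ACSF.

Otherwise, N must shrink while I stays high, which dictates the procedure.

1. Locate the input by centering the image on the largest early layer 4 field response. Track UP states as sustained layer 5 multiunit activity at 0.5–3 kHz.
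2. Establish strong drive by raising I until four pulses at 40 Hz evoke UP states on consecutive trials. Image this reference.
3. Reduce N with ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out phosphate and sulfate.
4. At the same I, require that UP states disappear and the early field potential remain unchanged, indicating preserved input. If bursts survive, lower I and recheck both baths.
5. Estimate D in high divalents from an average of at least nine trials lacking UP states. Count cells with ΔF/F above three baseline standard deviations over roughly 130 ms.
6. Wash out and recover the reference response to exclude deterioration.
7. Test for residual N by patching a subset, seeking latencies under 10 ms and jitter under 1 ms. Calibrate optical detection with cell-attached recordings.
8. Finish with CNQX plus APV, and exclude cells that still respond as antidromic.

The estimate can fall short of D because high divalents raise spike threshold and imaging misses some intermittently firing cells.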